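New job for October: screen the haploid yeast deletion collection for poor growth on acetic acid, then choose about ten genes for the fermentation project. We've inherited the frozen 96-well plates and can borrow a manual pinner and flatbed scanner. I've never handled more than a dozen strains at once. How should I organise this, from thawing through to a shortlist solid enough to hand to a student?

I'd screen on agar at one dose in triplicate, retest the hits, and remake the best deletions. Allow about a month for screening and another for validation.

1. Check the plate maps and background. Expect roughly 4,800 strains in 50 or so plates. Practise pinning, sterilising with bleach, water and ethanol between transfers.
2. Thaw a few plates at a time, spin before unsealing, and pin onto YPD with 200 µg/mL G418. Refreeze promptly and make a working glycerol copy. Grow for two days at 30 °C.
3. Pilot the parent, a sensitive control such as haa1Δ, and one library plate on roughly 30 to 90 mM acetic acid at pH 4.5. Choose a dose that only modestly slows the parent. Add pH-adjusted acid after autoclaving, use fresh plates and match the control pH, because toxicity depends on the undissociated acid.
4. Pin acid and control plates in three independent runs. That means over 300 plates at 96 density, so work in batches or condense to 384 if the pinner allows. Scan at 48 and 72 hours with fixed settings.
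5. Measure colonies with gitter or SGAtools, correct for plate and edge effects, and rank by the ratio of acid to control growth. Set aside strains that barely grow on the control.
6. Streak the top 100 or so to single colonies and retest by tenfold spot dilutions at two doses. Liquid growth curves are better if lag time matters and you have a reader.
7. Take about 15 forward, favouring strong effects and several different pathways with multiple hits. Confirm identity by PCR, then remake or complement each deletion, since wrong wells and secondary mutations are common. Watch for dubious ORFs overlapping real genes.

Give the student the ten that hold up in your fermentation medium, with stocks and raw scans. Throughout, use the empty wells to check plate identity and orientation.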